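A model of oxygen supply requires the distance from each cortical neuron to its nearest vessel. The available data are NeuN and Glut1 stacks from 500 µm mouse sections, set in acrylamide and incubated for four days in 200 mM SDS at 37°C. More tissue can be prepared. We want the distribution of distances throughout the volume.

The natural first move is to segment both channels and measure distances, trusting that transparent tissue is fully labeled. Yet whenever a neuron's nearest vessel goes unstained, its distance is overestimated.

Consider how the image forms. At depth z, mean intensity inside labeled structures is I(z) = S(z) + B(z), where S comes from specifically bound antibody and B is background. The mean outside the mask, O(z), estimates B, so S(z) = I(z) − O(z). Define d as the depth where S falls to half its maximum.

Binding requires both access and surviving epitopes. SDS improves the first but probably erodes the second, so d need not rise with clearing time. Here, labeling is generally best at one to two days, and d is falling by three. Fewer epitopes also deplete less antibody, which can inflate d, so peak S matters too.

Laboratories differ on the optimum. Therefore measure both quantities for each antibody after one, two and three days, using three mice, 18–24 hours of staining and constant imaging settings. Choose a time giving deep, bright signal in both channels, verify central labeling after full staining, and only then compute distances.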